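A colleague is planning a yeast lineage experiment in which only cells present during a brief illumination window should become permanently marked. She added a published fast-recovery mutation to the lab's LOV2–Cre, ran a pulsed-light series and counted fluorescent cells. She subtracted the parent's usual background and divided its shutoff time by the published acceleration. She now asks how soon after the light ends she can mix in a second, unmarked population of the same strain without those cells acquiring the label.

An excision reporter records all recombination since the culture began, including any in darkness. Recovery mutations often weaken caging, so she should expect more background than the parent's. If her mutant leaks, the second population will acquire label however long she waits. Her shutoff time is also unsupported, because a fusion may accelerate far less than the isolated domain.

She should first make several alternative mutants and run them all beside the parent, lit and unlit, for matched times covering the whole lineage experiment. Leaky or unresponsive ones should be dropped. Evidence for this problem is limited and not all labs see it, so that comparison must settle it.

At one fixed temperature, she should measure the conversion plateau, which plasmid loss may lower. She can then report dark fractions separately and compute induction as (light − dark)/(plateau − dark).

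Survivors need 10-second and 60-second pulse cycles, lit for 10–50% of the time. Faster reversion produces a deficit that closes as gaps shorten, whereas a weakened enzyme stays behind.

To quantify this, she should model the active fraction with dp/dt = kon(1 − p) − koff·p, where kon scales with intensity and is roughly one per second in bright light. With DNA sites saturated, the rate R equals R0 multiplied by the binomial probability of at least x active subunits among four. Induction is then 1 − exp(−∫R dt), with koff and R0 fitted per variant. This holds only for variants with negligible leak.

She should refit across x, checking that the ranking persists and that the parent switches off over tens of seconds. Mutant-to-parent ratios are more trustworthy than absolute rates, which vary strongly with x.

For the delay, she should take the slowest plausible koff and allow about 5/koff, leaving under 1% of the initial active fraction. An unilluminated culture of the second population will show how much labelling no delay can prevent.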